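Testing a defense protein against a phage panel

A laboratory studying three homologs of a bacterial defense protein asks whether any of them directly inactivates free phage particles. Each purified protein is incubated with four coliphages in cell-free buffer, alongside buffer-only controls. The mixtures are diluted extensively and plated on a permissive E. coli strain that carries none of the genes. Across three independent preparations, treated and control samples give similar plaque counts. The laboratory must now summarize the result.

Similar counts deserve suspicion when the lawn itself expresses a defense. Infected cells may then release fewer progeny while still producing plaques, and multiplication must be measured in liquid before the pair is called negative.

Here the proteins meet the phages in buffer, where nothing replicates, and every plaque develops on the same undefended host. There is no defended infection whose reduced yield could go unnoticed. The question is how many particles remain infectious, which is exactly what a plaque count measures.

The standard calculation therefore applies. Choose plates with roughly 30 to 300 plaques, and divide each count by the plated volume and the fractional dilution to obtain the titer. Divide each treated titer by its matched buffer titer to obtain the surviving fraction. Average the log10 fractions across preparations and give a confidence interval.

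A narrow interval around zero supports the statement "no direct inactivation detected under these conditions." That conclusion concerns free particles and makes no claim about what the proteins do inside cells.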